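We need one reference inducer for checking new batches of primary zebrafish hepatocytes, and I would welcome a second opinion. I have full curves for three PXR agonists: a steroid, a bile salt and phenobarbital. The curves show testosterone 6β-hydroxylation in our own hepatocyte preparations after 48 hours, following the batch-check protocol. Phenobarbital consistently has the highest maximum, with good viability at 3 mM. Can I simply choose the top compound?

Yes, choose phenobarbital. Ranking by maximum becomes unreliable when PXR reporter signals stand in for hepatocyte enzyme activity, possibly because hepatocytes remove steroids and bile salts faster. Your curves already measure the intended activity in the intended cells, so any such removal is included.

Treat replicate wells from each batch with 3 mM phenobarbital or vehicle for 48 hours. Measure 6β-hydroxylation per milligram of protein, confirm viability, and divide treated activity by vehicle activity. Set your acceptance range from the variation among batches you know to be good.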